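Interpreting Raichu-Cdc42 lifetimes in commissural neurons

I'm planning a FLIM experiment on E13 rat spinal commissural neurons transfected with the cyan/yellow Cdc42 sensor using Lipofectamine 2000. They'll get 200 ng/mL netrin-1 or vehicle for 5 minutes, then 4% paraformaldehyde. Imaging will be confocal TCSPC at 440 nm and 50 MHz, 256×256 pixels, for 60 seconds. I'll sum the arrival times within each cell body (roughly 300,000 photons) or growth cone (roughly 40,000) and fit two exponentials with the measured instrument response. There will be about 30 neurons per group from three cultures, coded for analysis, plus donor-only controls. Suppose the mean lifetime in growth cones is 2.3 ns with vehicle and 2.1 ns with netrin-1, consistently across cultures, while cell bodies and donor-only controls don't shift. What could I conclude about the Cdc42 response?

When Raichu-Cdc42 is loaded with GTP, its Cdc42 binds the attached effector domain, bringing the cyan and yellow proteins together. FRET increases and the donor lifetime shortens. Lifetime is largely independent of sensor concentration, provided enough photons are collected.

Thin growth cones are dimmer, so could low counts create a regional difference? That would be a concern with a few hundred photons per fit, but you are pooling about 40,000. This gives a mean lifetime precise to roughly a few hundredths of a nanosecond per growth cone, well below your 0.2 ns shift, even before averaging 30 neurons. You are also comparing growth cones with growth cones, so any small fitting bias is shared.

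You could conclude that netrin-1 increases Cdc42 activation in growth cones at 5 minutes, with no detectable change in cell bodies. Specifically, the sensor reports a local shift in the GEF/GAP balance towards GTP loading. The unchanged donor-only controls support increased FRET as the cause, and agreement across three cultures shows that the response is reproducible.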